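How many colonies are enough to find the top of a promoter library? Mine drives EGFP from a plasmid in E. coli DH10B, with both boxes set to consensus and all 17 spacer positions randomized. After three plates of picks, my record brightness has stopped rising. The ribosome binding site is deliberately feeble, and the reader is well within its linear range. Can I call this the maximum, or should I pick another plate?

Colonies sample only the variants that cells can survive carrying. In a nearly optimal promoter design, that can be a minority, so brightness may level off below the real maximum however many plates you pick. Your feeble ribosome binding site offers no guarantee, because the damage may come from transcription or the transcript.

Spend the effort on controls instead. Assemble your library in parallel with one weakened by a 15 bp spacer and one whose random insert has no flanking boxes. Keep DNA input and cells identical, and run replicates. Calculate your colony count as a fraction of each control count. A drop exceeding replicate noise points to lost variants.

Next, sequence a few dozen clones from each pool. Look for motifs that are much commoner in yours than in the promoterless pool, including those shared by bright and dim clones. They may keep cells alive by restraining transcription.

How widely this happens is uncertain. If counts and composition agree, treat your picks as an ordinary sample. Otherwise, your record is only a lower bound.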